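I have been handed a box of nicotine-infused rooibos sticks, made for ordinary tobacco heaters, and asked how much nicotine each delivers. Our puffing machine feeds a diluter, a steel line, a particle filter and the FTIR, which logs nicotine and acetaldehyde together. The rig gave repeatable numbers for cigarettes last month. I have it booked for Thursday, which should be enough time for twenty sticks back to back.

I should use several short runs, each with cleaned tubing and a new filter, and average only the opening sticks, perhaps three or four. I will stop counting before nicotine drops or slips behind acetaldehyde. With heated tobacco, accumulating condensate seems to soak up nicotine and release it slowly, so waiting for a plateau can understate delivery. Our repeatable cigarettes cannot exclude that. Evidence is limited even for tobacco, and rooibos is my extrapolation, so I will first track ten consecutive sticks and see whether cleaning reverses any drift.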